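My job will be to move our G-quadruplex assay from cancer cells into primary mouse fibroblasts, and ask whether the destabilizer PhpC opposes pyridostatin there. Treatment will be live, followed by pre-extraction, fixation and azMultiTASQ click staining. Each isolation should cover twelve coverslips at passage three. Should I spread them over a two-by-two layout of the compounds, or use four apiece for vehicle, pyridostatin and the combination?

The second layout buys precision, but it never observes the counteracting drug on its own. If a drug like that moves the signal independently, a failed block looks just like a successful block on top of a raised background. Extra coverslips can't separate the two.

Here I'd be judging PhpC by whether the combination falls below pyridostatin. Any foci that PhpC brings would push me towards saying that it doesn't work in fibroblasts. And in cancer cells stained this way, PhpC alone can lift counts, by something like 4.5-fold in the cytoplasm and 1.5-fold in the nucleus. I couldn't have deduced that, and its cause is unknown. With such slim evidence, and a different cell type, I can only suspect it here. Comparing PhpC alone with vehicle should settle the matter.

So I'll take the two-by-two, with three coverslips each for vehicle (V), ligand (L), PhpC (P) and both (PL). PhpC goes in at 20 µM, an hour ahead of a four-hour ligand treatment. I'll start at 2 µM pyridostatin, and use the lowest subtoxic dose that reliably raises counts. For each isolation and compartment, I'll report P/V and then compare PL/P with L/V. I'll call it destabilization only if the rise over PhpC is consistently smaller, both as a ratio and as a number of foci, with the spots still sparse enough to count.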